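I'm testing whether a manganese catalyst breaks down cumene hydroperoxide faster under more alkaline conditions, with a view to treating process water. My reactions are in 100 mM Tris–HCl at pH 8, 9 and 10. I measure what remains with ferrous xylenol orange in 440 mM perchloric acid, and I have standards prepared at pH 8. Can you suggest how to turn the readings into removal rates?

Start by rerunning the assay with standards and blanks at all three pH values, using your actual 100 mM reaction buffers. Despite all that acid, cumene hydroperoxide can develop about double the color in pH 10 Tris that it does at pH 8. With your present curve, a reaction that had removed half could appear to contain the full dose. That factor is not firmly established, so measure your own slopes. Divide each blank-corrected absorbance by the linear slope for its pH, then fit concentration against time, allowing for losses without catalyst.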